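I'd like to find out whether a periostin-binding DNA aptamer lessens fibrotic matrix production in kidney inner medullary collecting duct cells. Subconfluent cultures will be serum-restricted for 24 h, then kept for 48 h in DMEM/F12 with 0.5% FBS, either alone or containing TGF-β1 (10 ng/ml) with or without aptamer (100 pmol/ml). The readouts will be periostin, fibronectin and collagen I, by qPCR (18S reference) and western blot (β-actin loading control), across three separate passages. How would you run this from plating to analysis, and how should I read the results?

Sick cells would also make less matrix, but 100 pmol/ml is only 100 nM, and DNA at that dose without transfection reagent is unlikely to harm them. Normalising to 18S and β-actin covers modest differences in cell number.

Plate equally, restrict serum at roughly 60–70% confluence, and add freshly folded aptamer with TGF-β1, including a scrambled aptamer group for sequence specificity. Harvest parallel wells for RNA and protein at 48 h. Compare ΔCt values and normalised band intensities by ANOVA, blocking by passage (n = 3).

TGF-β1 should raise all three markers. If the aptamer selectively blunts the rise in fibronectin and collagen I, it lessens fibrotic matrix production, even if periostin itself stays high.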